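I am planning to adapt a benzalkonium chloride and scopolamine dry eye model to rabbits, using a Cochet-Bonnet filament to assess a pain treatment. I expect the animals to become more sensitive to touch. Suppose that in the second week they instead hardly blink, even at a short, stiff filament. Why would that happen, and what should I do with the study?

It could be a passing phase. Young male albino guinea pigs on continuous 0.2% benzalkonium chloride plus scopolamine have swollen, sometimes ulcerated, almost numb corneas around day 10. With the same dosing they are hypersensitive by day 21 and remain so through day 35. That course is not established for rabbits.

The reason is unsettled even in guinea pigs. Acute surface injury might suppress sensation, or nerves might be damaged directly and become overexcitable as they recover.

Do not take a pain baseline from numb eyes or assume permanent denervation. Run a small pilot with saline controls, veterinary monitoring and humane endpoints, and keep inducing as welfare allows. Record slit-lamp findings and masked filament thresholds on days 0, 7, 10, 14, 21, 28 and 35. Touch only unulcerated areas, and write down every absent response. This reveals whether a numb phase occurs, without telling you why.

If hypersensitivity emerges and lasts, take future baselines from that point, provided ulcers have largely healed, and maintain induction during treatment. If it does not, revise the model.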